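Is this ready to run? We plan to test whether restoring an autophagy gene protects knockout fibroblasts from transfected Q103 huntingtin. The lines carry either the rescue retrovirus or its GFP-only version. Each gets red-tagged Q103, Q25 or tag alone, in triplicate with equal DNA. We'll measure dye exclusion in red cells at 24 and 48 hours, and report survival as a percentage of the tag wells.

Reading down your layout, I see that every group receives something substantial. With no group spared, harm done by the controls gets defined as normal, and the treatment looks milder by that much. Fly behaviour has an example: the inactive form of a neuron-silencing protein can itself reduce larval attraction to pheromone, possibly through toxicity. The full deficit appears only beside animals that express neither form.

All your wells must make a foreign protein, and one line is poorly equipped to dispose of it. If its tag wells lose cells, you'll still label them 100%. The knockout will seem more resistant than it is, and restoring the gene will seem to achieve little.

Add one condition before starting: transfection reagent without DNA, in triplicate for each line and time. Proteostasis-deficient cells can be selectively killed by non-expanded huntingtin, and even by the tag once they carry a GFP vector. Include untransduced knockout cells if you can, to expose any vector effect. Divide tag, Q25 and Q103 viability by the matching reagent-only value. Go back to percentages of tag only if the tag comes out near one in every line. Otherwise, present the three reagent-normalised results together.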